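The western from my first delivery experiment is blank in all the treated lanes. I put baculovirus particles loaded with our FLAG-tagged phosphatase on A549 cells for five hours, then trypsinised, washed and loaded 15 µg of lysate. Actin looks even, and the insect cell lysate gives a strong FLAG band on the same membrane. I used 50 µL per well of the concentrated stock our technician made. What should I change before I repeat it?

Blot the concentrated stock itself before you treat any more cells. Most likely too little phosphatase arrived to detect in 15 µg of lysate. Your insect lysate shows that the protein is expressed and the antibody works, but not that it was packaged.

Run 1, 5 and 15 µL of stock beside a known amount of a FLAG-tagged protein, and include stock spiked into untreated A549 lysate. Then work out how much of your dose one lane represents. If 5% of your 50 µL entered cells and you loaded a fifth of the well, you are looking for the equivalent of just 0.5 µL.

If the stock is weak or blank, probe for GP64 or VP39 and ask your technician about its titre, age and freezing. Little viral protein calls for a fresh, more concentrated prep. Plenty of virus with little FLAG means poor loading or leakage before pelleting, so try fresh, gently handled particles before redesigning the construct. A strong band is encouraging, and you can confirm that the cargo is enclosed by checking that it survives protease unless Triton is added.

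Also ask whether the stock was filtered after concentration. That can sharply reduce delivery, probably by releasing soluble cargo from the envelope, so the titre and stock blot could both look fine. If it was, request a batch filtered at 0.45 µm only before pelleting and handled aseptically afterwards.

With a good stock, repeat using 50 and 200 µL in a small volume of PBS with calcium and magnesium for one to two hours, then add medium. Spinning the plate at about 600 g for 30 minutes can help. Harvest at two and five hours in case the protein is degraded quickly, and load 40 to 50 µg, or immunoprecipitate FLAG from the whole well. Keep the trypsin step to reduce surface-bound material, but quench it, wash well and lyse with protease inhibitors, because trypsin can cut FLAG.

Include one well that is washed and lysed without trypsin. Signal only there suggests binding without entry, in which case VSV-G pseudotyping is worth trying. Signal only at two hours suggests degradation. If everything stays blank, a HiBiT tag gives you a much more sensitive readout.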